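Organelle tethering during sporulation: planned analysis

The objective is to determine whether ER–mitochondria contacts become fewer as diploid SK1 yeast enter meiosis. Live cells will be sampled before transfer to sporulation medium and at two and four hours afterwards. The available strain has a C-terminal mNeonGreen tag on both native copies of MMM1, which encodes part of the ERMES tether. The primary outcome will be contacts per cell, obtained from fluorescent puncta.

Puncta will be located relative to mitochondria before being scored as contacts. In the W303 background, about one cell in four with C-terminally tagged Mmm1 has puncta elsewhere in the cell, without detectable ERMES partners. Whether starving SK1 cells share this behaviour is an open question. If they do, total counts could conceal or exaggerate a decline.

We will add a red matrix marker and confirm that it reveals small mitochondrial fragments. At every time point, approximately 100 live cells will be imaged throughout their depth at 0.2–0.3 µm intervals. Scoring will use single slices to avoid projection overlap, and puncta adjoining mitochondria will count as associated.

Mmm1 will be retained if all time points show essentially no unassociated puncta. Otherwise, we will tag Mdm34 C-terminally at its native locus and assess it identically. Should replacement prove impractical, we will first try counting only mitochondrial Mmm1 puncta, preferably with partner confirmation, and report the fractions of puncta excluded and cells affected, since weak contacts could be missed. The main time course will begin once this assessment has fixed the reporter.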